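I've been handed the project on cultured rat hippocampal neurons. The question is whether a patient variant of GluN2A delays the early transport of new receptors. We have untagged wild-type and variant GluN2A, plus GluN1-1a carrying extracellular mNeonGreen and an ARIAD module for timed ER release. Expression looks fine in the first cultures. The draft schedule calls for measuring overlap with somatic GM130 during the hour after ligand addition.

I can't assume that overlap will rise. In HEK293 cells, this receptor can reach the surface without visible Golgi buildup, making normal export resemble retention. Findings differ between labs, and neurons may differ too, so I'll pilot both readouts on wild type, with GluN1/GluN3A at 0 and 30 minutes as my Golgi control.

I'll stain unpermeabilized neurons for mNeonGreen at 0, 30, 60 and 120 minutes, dividing background-subtracted staining by native fluorescence. If that climbs while GM130 enrichment stays level, I'll compare genotypes by surface delivery, at 60 minutes if the pilot agrees.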